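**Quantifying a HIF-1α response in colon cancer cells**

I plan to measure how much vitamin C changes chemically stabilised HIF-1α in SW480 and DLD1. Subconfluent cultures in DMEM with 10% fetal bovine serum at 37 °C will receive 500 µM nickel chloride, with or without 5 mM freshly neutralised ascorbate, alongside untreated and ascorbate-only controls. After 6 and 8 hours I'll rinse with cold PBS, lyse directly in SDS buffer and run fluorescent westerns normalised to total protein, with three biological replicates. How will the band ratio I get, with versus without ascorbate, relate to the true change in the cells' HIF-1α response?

The nickel dose is the first thing to weigh, because 500 µM can injure cells, and a band from a dying culture would say little about HIF regulation. However, this is an ordinary concentration for stabilising HIF-1α, and substantial killing generally takes a day or more, or higher doses. HIF-1α accumulates within a few hours as prolyl hydroxylation is inhibited. To distort your ratio, nickel would have to destroy a sizeable share of the cells by 6 to 8 hours, which is unlikely in serum-containing medium. Both sides of the comparison also receive the same dose, and total protein normalisation corrects for modest differences in the material recovered.

The measurement itself suits this protein. HIF-1α can be degraded within minutes, and a quick cold rinse followed by direct SDS lysis preserves it and recovers the nuclear pool. Fluorescent detection gives a signal proportional to its amount within the linear range.

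Your background-subtracted, normalised ratio should therefore be a good estimate of the true fold change in HIF-1α protein. A ratio of 0.3, for example, means about 70% less HIF-1α with ascorbate. I would expect a value below one, since nickel depletes intracellular ascorbate and replenishing it supports the hydroxylases that mark HIF-1α for destruction. Calculate the ratio within each replicate, separately for each line and time point, and use the untreated lanes to show how far the level returns towards baseline.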